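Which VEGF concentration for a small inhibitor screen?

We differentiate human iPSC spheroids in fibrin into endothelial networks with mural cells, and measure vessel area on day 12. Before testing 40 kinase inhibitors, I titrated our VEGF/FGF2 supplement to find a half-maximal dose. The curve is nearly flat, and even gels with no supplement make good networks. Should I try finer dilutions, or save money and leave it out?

Best answer: Run every inhibitor both in basal medium and with 50 ng/mL VEGF plus 20 ng/mL FGF2. These factors change how your networks form more than how much forms, so finer dilutions probably won't reveal a half-maximal dose. Supplemented spheroids sprout outward early, while unsupplemented networks assemble inside them. A compound can abolish vessels in one medium and spare them in the other, even when controls match. Put both media on each plate, compare each inhibitor with vehicle in the same medium, and accept hits from either.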